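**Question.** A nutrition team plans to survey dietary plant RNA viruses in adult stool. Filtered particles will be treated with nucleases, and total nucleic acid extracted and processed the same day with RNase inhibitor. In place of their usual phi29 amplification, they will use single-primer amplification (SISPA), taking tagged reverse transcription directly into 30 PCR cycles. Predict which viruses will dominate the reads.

**Model answer.** RNA decay is the obvious concern, but same-day handling with inhibitor makes it unlikely to decide the outcome.

More important is that an apparently different method may retain the old one's susceptibility. Methods open to the same distortion tend to give matching results, however unlike their names. RNA interference and somatic CRISPR can both make a dispensable fly gene seem essential, possibly because each causes unrelated damage that is scored as the same sickness.

Here both workflows copy whatever random primers can reach. The extract contains single-stranded phage DNA, which reverse transcriptase accepts, and carried-over primer may add the second tag during PCR. Expecting a mainly RNA library could leave the plant viruses badly undersampled.

I therefore predict that Microviridae may dominate as strongly as after phi29. Direct SISPA recovers them without a separate second-strand reaction, so the switch cannot be trusted to reduce them or reveal their real abundance. Not every laboratory sees this. The team should pilot a few extracts by both methods, map against gut phage and RNA virus references, and tabulate reads by genome type before fixing sequencing depth.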